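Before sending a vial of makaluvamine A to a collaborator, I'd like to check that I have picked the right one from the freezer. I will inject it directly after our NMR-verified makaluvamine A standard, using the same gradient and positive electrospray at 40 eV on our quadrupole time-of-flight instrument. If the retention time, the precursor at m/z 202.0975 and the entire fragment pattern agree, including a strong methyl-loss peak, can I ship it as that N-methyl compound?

Yes. Methyl loss misleads when it is itself the argument for an N-methyl group, because makaluvamine I sheds •CH₃ under the conditions you describe without possessing one. Your identification rests on the precursor formula, retention time and complete spectrum of a verified standard run alongside. Makaluvamine I, at m/z 188.082, could not pass that comparison. Compare the spectra in the normal way, keeping the methyl-loss peak in with all the others. If they agree as you describe, label the vial makaluvamine A and send it.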